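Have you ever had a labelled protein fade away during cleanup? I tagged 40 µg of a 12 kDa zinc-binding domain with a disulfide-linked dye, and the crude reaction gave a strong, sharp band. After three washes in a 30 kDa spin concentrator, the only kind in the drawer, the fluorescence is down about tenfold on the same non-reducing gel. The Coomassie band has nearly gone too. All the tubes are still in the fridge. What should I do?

Your protein is most likely in the flow-through, so keep all those tubes. A 12 kDa domain can pass straight through a 30 kDa membrane. Losing the Coomassie band too points to protein loss, since disulfide cleavage would only remove the fluorescence.

Run the retentate and each filtrate on a non-reducing gel, beside any remaining crude reaction. Scan for fluorescence before staining, as the filtrates may be too dilute for Coomassie. Look for the 12 kDa band, because free dye will make them glow regardless.

- If it's in the filtrates, pool them and concentrate in a 3 kDa device, which is worth borrowing. The first will probably hold the most. Keep them cold and dark meanwhile.
- If it isn't, it probably stuck to the membrane or precipitated there. Soak the membrane in 50 to 100 µL of buffer with 0.05% Tween 20 for 15 minutes, pipette gently over it and check the rinse. If only SDS releases it, relabel fresh protein.

To remove the free dye, concentrate to about 100 µL and use a 7 kDa spin desalting column, or dialyse with a 3.5 kDa membrane. Next time, go straight to that column and use low-binding tubes. Keep DTT and TCEP out because they release the dye, and avoid EDTA, which strips the zinc.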